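Whatever makes a molecule detectable can also interfere with the activity that you hope to detect. The resulting blank is easily mistaken for biology.

Microbiologists meet this when they join a reporter enzyme to a bacterial protein to follow its injection into host cells. With the reporter on the wrong end, the protein may be made abundantly yet barely delivered, possibly because a delivery signal is covered or folding is disturbed. Keep that in mind when planning probe work with us.

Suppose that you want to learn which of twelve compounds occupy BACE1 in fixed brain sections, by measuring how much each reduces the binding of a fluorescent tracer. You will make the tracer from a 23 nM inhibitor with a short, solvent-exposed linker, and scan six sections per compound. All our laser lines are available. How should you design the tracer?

Your inhibitor is the cargo, and its reporter is a dye just as large. If the pair binds poorly, there will be no specific signal to displace, and effective compounds could all look inactive. The microbiologists try both ends of their protein, whereas the established remedy for this inhibitor lies in the identity of the dye.

An exposed linker does not make dyes interchangeable. Expect an IC50 of about 2 nM with the rhodamines Alexa488 or Alexa568, but about 300 nM with the cyanine Alexa647, perhaps because of shape and charge. Although Alexa647 offers low autofluorescence and works on live overexpressing cells, it fails on fixed cells and brain sections.

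Order the Alexa488 conjugate, which gives better tissue contrast than Alexa568. Verify its potency alongside the parent, and titrate it on your own sections. Before testing the twelve compounds, show that preincubation with about 2 µM unlabelled parent removes the signal.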